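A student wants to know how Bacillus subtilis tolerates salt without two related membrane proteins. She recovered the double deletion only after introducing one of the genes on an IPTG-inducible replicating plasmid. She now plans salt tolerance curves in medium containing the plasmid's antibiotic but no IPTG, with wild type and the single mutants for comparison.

**Does her construction history establish that the cells need either protein?**

No. Recombination bias or mildly slower growth can prevent recovery of a viable mutant.

**What should she try first?**

She should passage without antibiotic or IPTG, screen for antibiotic-sensitive colonies, and confirm plasmid loss and both deletions by PCR. Merely omitting IPTG allows leaky expression, which could mask salt sensitivity.

**If she obtains healthy clones, when can she trust them?**

She should first sequence the parent and the strain before and after curing, then test extra mutations by restoring each gene and separately disrupting it in the parent. Verified clones are assayed without antibiotic or IPTG.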